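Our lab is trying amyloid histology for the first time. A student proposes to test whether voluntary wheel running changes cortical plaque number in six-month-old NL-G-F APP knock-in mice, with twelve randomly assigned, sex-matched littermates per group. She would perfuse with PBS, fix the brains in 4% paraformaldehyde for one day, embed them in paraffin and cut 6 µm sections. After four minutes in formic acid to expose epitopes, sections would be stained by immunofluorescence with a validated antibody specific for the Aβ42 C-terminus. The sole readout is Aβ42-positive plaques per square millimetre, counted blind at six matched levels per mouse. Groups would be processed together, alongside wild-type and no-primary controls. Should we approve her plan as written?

Let's start with whether the antibody can see this mouse's peptide. From what I know of the line, the Swedish mutation sits just before Aβ, the Iberian mutation lies beyond residue 42, and the Arctic mutation changes residue 22. That last change could defeat an antibody against the middle of the peptide, but it leaves the C-terminus intact. The Iberian mutation also strongly favours Aβ42, and an end-specific antibody should ignore full-length APP, so the reagent suits the model.

Formic acid deserves a look because it dissolves amyloid as well as exposing epitopes. Could it strip out the plaques she wants to count? Four minutes on fixed, embedded tissue is ordinary retrieval, and the crosslinked deposits should stay put. It can spoil staining with dyes that need β-sheet structure, but she uses none. The paraffin solvents and heat would likewise matter for lipids or fluorescent proteins, neither of which she measures.

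Embedding does shrink tissue, which inflates counts per square millimetre. To fake an exercise effect, though, shrinkage would have to differ between groups, and these brains get the same fixation and are processed together. Perfusion removes most of the blood that might fluoresce or bind the secondary antibody. Remaining autofluorescence will show in the no-primary sections, and nonspecific primary binding in the wild types.

What about the counting itself? These mice, as I know them, have abundant cortical plaques at six months, so she will have plenty to score. Neighbouring deposits can touch, and larger plaques are more likely to cross a section, so her count is not an absolute number per brain. Still, thin sections limit overlap, and plaque density is a conventional measure that matches her question. Six matched levels should give a stable value for each mouse, and twelve randomized animals per group is reasonable for a substantial effect, although a subtle one could escape.

None of these possibilities gives me a reason to alter the experiment, and I am fairly confident it will yield an interpretable comparison. Approve her plan as written.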